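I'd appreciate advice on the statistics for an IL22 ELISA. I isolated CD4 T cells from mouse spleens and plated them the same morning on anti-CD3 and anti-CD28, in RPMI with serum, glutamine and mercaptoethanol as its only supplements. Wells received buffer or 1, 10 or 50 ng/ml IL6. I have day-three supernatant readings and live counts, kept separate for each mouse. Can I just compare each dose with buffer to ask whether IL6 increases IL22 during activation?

Yes, that comparison is appropriate. It can mislead when cells are maintained in IL7, which may cooperate with IL6 without lifting the control wells. Attributing the response to IL6 then takes a washout and parallel wells with and without IL7. Your cells went directly from the spleen into medium with no added survival cytokine, so you have no need for those extra conditions.

Start by confirming that the readings fall within the standard curve and correcting for any dilution. Average the technical replicates, then subtract each mouse's buffer value from its value at each IL6 dose. Plot the individual differences with their mean and confidence interval. For a formal test, use a repeated-measures analysis with mouse as the subject, and adjust for the three comparisons against buffer.

Activated cells can expand unevenly over three days, so also divide IL22 by the live count in each well and see whether the pattern holds. If it rises consistently, report that IL6 increases IL22 secretion by CD4 T cells activated through CD3 and CD28.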